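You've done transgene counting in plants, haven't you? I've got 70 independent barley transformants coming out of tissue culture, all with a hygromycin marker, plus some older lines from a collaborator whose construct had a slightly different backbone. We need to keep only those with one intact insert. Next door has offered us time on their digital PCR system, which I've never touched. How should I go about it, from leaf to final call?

I'd use the digital PCR, duplexing a hygromycin (hpt) probe with a known single-copy barley reference. Check the collaborator's sequence first, since hpt versions differ.

Take about 50 mg of young leaf from established plants, as residual Agrobacterium can inflate counts. Extract by column or CTAB, quantify by fluorometry, and digest with an enzyme that cuts within the T-DNA but outside your amplicons, to separate tandem copies. Start with 50 ng per reaction, 900 nM primers, 250 nM probes and annealing at 60 °C. Ask your neighbours to help pilot eight samples, including wild type, water and ideally a known single-copy line.

Copy number is twice the hpt/reference ratio, so a single-copy T0 gives 0.5. Repeat anything outside about 0.4 to 0.6 using another tiller, since low values may mean chimerism. Older lines giving 1.0 could be homozygous single inserts or carry two hemizygous copies, which progeny testing will distinguish.

One hpt copy doesn't prove intactness. On the shortlist, count your gene of interest too, amplify and sequence across the cassette, and test for backbone with primers suited to each vector. Keep lines that pass and segregate about 3:1 in T1, confirming your best by junction sequencing or Southern blot.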